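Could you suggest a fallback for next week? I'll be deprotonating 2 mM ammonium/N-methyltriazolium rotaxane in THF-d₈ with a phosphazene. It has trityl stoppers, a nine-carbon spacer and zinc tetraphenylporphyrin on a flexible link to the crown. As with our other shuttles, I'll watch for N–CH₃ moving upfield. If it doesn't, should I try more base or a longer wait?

Both fallbacks trust a sign of success established on molecules of a different composition. A rule like that carries its original subjects' properties with it, and predicts them even where they no longer apply. CT software built for iodine, for instance, overcorrects calcium for body size, because calcium's signal ratio changes less with size than iodine's does.

Your upfield rule counts only the shielding that the arriving crown supplies. Your porphyrin is another source: the protonated dication probably folds so that it already shields the empty triazolium, and shuttling loosens that contact. The prediction will lie too far upfield, and you could keep adding base to a fully switched sample.

With this kind of crown, the methyl in fact moves downfield, by roughly 0.6 ppm. So your next step is to read the rest of the same spectrum. Look for about +1.5 ppm at the triazolium C–H, +0.7 at its adjacent CH₂ and −1.2 at the CH₂ groups flanking the ammonium, with positive meaning downfield. If those agree, the ring has moved. Try more base or time only if they show that it hasn't.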